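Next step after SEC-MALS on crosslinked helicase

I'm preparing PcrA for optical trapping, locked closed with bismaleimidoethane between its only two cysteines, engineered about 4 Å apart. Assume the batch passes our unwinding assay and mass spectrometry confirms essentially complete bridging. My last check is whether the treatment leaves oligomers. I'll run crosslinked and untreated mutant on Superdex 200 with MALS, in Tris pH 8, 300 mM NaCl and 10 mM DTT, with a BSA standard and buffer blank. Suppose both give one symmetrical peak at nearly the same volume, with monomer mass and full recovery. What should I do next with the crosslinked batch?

It depends on whether that column could make an oligomeric sample look monomeric, and the 10 mM DTT is the natural suspect. Bismaleimidoethane, however, forms thioether bonds and has no disulfide in its spacer, so two helicases joined by it would stay joined during the run. DTT could remove ordinary disulfide dimers, but those require free cysteines. Your protein has only two, and mass spectrometry says they are essentially all bridged, leaving very little material that could dimerise that way.

Complete bridging alone might leave some doubt about whether the links lie within or between molecules. Monomer mass by MALS settles that independently of shape, while full recovery argues against a substantial aggregate fraction caught on the column. The nearly unchanged elution volume is no worry either. Rotating a domain in a protein this size need not alter its hydrodynamic radius enough for Superdex 200 to resolve, and the untreated mutant may already spend time in compact conformations. The linker is longer than the 4 Å gap when extended, but it can flex, and the unwinding result shows that the product works.

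That leaves reversible association, which 300 mM NaCl could suppress. PcrA molecules can also load together on DNA, so a monomer in solution does not guarantee one motor on every tether. But that is a matter of loading conditions in the trap, and applies to untreated protein as well. Your question is whether the chemistry left oligomers in the batch, and the matched comparison addresses it. Trapping also normally uses far lower protein concentrations than MALS, which works against weak association in solution.

With those results, I would take the crosslinked batch straight to optical trapping, aliquoting and storing the remainder as you usually do. You would have evidence of activity, complete bridging and monomeric mass from three different measurements, which makes me very comfortable accepting the preparation. Another purification or a repeat without DTT would spend protein without changing the decision.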